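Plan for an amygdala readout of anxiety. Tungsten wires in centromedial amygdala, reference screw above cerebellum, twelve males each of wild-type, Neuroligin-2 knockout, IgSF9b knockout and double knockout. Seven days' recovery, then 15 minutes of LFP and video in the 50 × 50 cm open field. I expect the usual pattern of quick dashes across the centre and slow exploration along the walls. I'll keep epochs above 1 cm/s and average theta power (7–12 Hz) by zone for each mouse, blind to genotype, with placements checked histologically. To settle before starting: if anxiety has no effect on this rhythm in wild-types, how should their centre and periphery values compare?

Let's write down what changes when a mouse enters the centre. It is more exposed, but by your own description it is also running faster. Our 1 cm/s threshold removes immobility without matching speed, so we might be comparing dashes at roughly 15–30 cm/s with wall exploration at roughly 3–10 cm/s.

Would that matter to an amygdala wire? Hippocampal theta grows in amplitude and frequency with running speed, and it spreads through tissue. The centromedial amygdala lacks the layered structure that generates large local fields, and a distant cerebellar reference won't cancel the hippocampal contribution. Histology tells us where the tip was, but not where the voltage arose. Faster running also shifts the theta peak upwards, potentially moving more of it above our 7 Hz cutoff. Both effects favour the centre. With a severalfold speed difference, a rise of tens of percent is a reasonable rough expectation, which is as large as an anxiety effect we might hope to find.

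We might hope that this cancels within each mouse, but that comparison only removes fixed factors such as electrode gain. Speed changes with zone in the same direction in every animal. Nor can we count on it cancelling between genotypes, since a more anxious or less active line may have a different speed gap between zones.

So even if anxiety has no effect, we should expect wild-type theta power to be higher in the centre than in the periphery. Equality is the appropriate null only at matched movement. We should synchronise video and LFP, use equal-length windows, and compare zones within overlapping speed bins, accounting for acceleration too. Fast runs along the walls are our best control, and where speeds don't overlap, we can't separate zone from locomotion. Adding a local bipolar pair before surgery would help establish whether any remaining difference arises in the amygdala.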